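Consensus land cover layers are meant to tell ecologists what grows at each location. They merge several maps, and where those disagree, the score is spread across vegetation classes. A species living there can appear to avoid nearly every habitat. Mapping the highest class score exposes the doubtful places.

More generally, a number can carry information about something besides its label, and it helps to display that influence separately.

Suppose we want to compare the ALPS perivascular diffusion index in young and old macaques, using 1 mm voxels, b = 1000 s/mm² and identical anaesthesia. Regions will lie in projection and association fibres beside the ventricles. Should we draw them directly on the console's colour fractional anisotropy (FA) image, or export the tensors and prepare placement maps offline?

This index also has an unlabelled input, and any group with more of such an input gains apparent function. Map disagreement lowers habitat scores, whereas our nuisance, left–right fibres, raises ALPS. If young monkeys have more, we would overstate the decline with age.

In humans, crossings inflate the index even in pure blue or green voxels with normal FA. Suspect the same in macaques, and export the tensors so that you can check.

1. Map λ2/λ3, the middle eigenvalue divided by the smallest.
2. Black out the colour image where it exceeds 1.8. This is a human threshold, so test whether it darkens known macaque crossings and spares coherent tracts, then fix its value.
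3. Blinded to age, place regions in both bands of each hemisphere, avoiding black voxels.
4. Place another set independently on the ordinary image. Report both, and treat an age effect that shrinks after masking as possibly architectural.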